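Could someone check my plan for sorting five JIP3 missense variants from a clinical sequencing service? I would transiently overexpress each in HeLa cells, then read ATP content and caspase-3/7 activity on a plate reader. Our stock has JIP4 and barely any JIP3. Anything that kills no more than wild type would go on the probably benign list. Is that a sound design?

Scoring variants against wild type assumes that wild type is tolerated, and here it isn't. Overexpressed wild-type JIP3 causes apoptosis in HeLa cells, so your rule could clear a harmful variant. That toxicity depends on the paralog JIP4. Depleting JIP4 reduces or removes it, whereas the R578C variant stays toxic. Your five may or may not behave like R578C, which would make a useful positive control.

Add empty vector, and test every plasmid under both control and JIP4 siRNA. The day after seeding at 70% confluence, give 7.5 nM siRNA with RNAiMAX. Wait 24 hours, transfect 1 µg/mL plasmid with Lipofectamine 2000 overnight, and read after 24 hours of recovery. Normalize to vector with the matching siRNA, and blot for JIP4 loss and equal construct expression.

A variant that keeps killing while wild type is relieved has evidence for a toxic gain of function, which you should confirm with a second siRNA. Leave any that track wild type unclassified, and take them to inducible or endogenous expression.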